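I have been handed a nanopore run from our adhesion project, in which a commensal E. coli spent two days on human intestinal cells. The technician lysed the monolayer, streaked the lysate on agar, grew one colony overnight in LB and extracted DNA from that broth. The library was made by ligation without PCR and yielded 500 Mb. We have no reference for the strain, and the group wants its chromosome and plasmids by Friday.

Do the human cells complicate this? They would if the DNA had come straight from the co-culture. Most reads would then be human, and even those that failed to align to the human genome would include host repeats and probably poor reads. Assembling that remainder can tangle the chromosome and turn repeats into false plasmids. In that case I would call 6-methyladenine from the raw signal and keep only the non-host reads methylated at Dam sites, since E. coli has Dam and mammals do not.

But this DNA came from a single colony grown in broth. Human cells do not propagate through those steps, so there is essentially no host DNA to remove. A methylation filter would only cost me reads, particularly from small plasmids with few Dam sites.

I will treat it as an ordinary isolate. Dividing 500 Mb by a genome of about 5 Mb gives roughly 100-fold depth, which is plenty. I will drop the lowest-quality reads, go gently on length filtering, assemble with Flye and polish. Then I will inspect the graph and each circular contig's coverage.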